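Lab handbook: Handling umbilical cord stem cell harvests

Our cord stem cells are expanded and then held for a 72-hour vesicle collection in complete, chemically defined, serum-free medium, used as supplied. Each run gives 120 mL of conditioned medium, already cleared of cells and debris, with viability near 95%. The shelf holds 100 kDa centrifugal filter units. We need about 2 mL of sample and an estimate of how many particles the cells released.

1. Concentrate the harvest in the 100 kDa units as usual and keep the retentate, because vesicles stay above the membrane.
2. Leave the culture medium unchanged. These membranes can slow growth when cells are fed serum that has passed through them and lost most of its protein. Our medium contains no serum and meets the membrane only after culture, so the cells lose nothing and no serum precipitation is needed.
3. Concentrate an equal volume of cell-free medium identically and subtract its particle count, since medium and filters can contribute background.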